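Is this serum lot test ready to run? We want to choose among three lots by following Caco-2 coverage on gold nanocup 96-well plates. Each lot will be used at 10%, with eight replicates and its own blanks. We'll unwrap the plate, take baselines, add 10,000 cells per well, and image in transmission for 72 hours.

Best answer: You're judging growth through a sensor that notices only what hugs its surface. Anything sparse or loosely held is under-reported by such devices. With a light inoculum on naked gold, all three lots could look poor, and you might buy whichever happens to help cells stick.

So I'd revise it first. Polyethyleneimine (PEI) can give Caco-2 better adhesion and signal than serum on bare gold, poly-L-lysine or collagen IV. Treat wells and blanks with 50 µL of 100 µg/mL for two hours at 37°C, then wash twice with sterile water before the baselines. Use 20,000 cells for a steadier signal than 10,000 gives. Others have had mixed success, so include uncoated wells for every lot, to check the gain and see whether PEI conceals differences between lots.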